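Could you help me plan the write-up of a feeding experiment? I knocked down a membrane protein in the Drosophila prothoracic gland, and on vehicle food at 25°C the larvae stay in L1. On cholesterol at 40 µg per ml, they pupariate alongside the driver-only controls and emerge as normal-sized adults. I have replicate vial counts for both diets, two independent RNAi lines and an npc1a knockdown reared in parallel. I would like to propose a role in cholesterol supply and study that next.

Results like these arise when the gland is short of usable cholesterol but can still convert it to ecdysone. Enriching the food lets enough sterol reach the enzymes, and development resumes.

Cholesterol feeding can be deceptive when its whole benefit is a single molt. A gland with many enzymes reduced can squeeze a little more hormone from abundant substrate, leaving small larvae stranded in L2. Your animals pupariate on schedule and become normal-sized adults, so that concern does not apply. Your interpretation is the right working hypothesis, and I would proceed as follows.

1. Tabulate adults as a fraction of starting larvae for every vial. Keep the two RNAi lines separate, since their agreement argues against an off-target effect.
2. Compare cholesterol with vehicle within each genotype. Report the difference and its confidence interval, using vials as the independent units.
3. Present pupariation timing and adult size beside the driver-only controls, so readers can see how complete the recovery is.
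4. Put the npc1a knockdown in the same figure. It shows how a known supply defect behaves on your food.
5. State that dietary cholesterol restores development, consistent with a role in its uptake or trafficking. You do not need a panel of later intermediates to support that sentence.
6. Begin the cell biology by staining ring glands with filipin to see free cholesterol. If you need L3 glands from unsupplemented animals, use temperature-sensitive Gal80 to postpone knockdown until L2. Image controls with identical settings.
7. Localize your protein relative to plasma membrane and endosomal markers. Sterol trapped inside vesicles would favor a trafficking role, whereas generally depleted cells would make uptake worth testing.

Feeding alone cannot separate those two roles or show that the protein itself carries cholesterol, so leave both questions open in the manuscript. You can write the feeding section now with the counts you have.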